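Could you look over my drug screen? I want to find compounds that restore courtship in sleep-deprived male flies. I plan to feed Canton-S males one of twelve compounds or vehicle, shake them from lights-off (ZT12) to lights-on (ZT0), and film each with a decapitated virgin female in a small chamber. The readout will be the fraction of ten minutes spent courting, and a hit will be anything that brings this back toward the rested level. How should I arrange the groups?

Change the shaking schedule first, because yours will leave almost nothing to rescue. Canton-S males court roughly normally after ZT12-ZT0 shaking. The same 12 hours moved to ZT16-ZT4 reduces courtship, and 16 hours severely impairs it. A screen needs that large deficit.

Shake from ZT12 to ZT4, intermittently, for about 15 seconds per minute. Start the ten-minute assay about 30 minutes later. For vehicle and every compound, test undisturbed males at the same time, so you can recognize a drug that raises courtship in any fly.

Add males shaken from ZT20 to ZT4 at 30 seconds per minute. They receive the same total shaking and finish at the same time, but they lose less sleep and court much more. This group shows that the deficit you are treating is not explained by the amount of shaking.

Track walking as well, since males shaken for 16 hours are slower and a hit might restore general activity. Rank compounds by how far they close the gap between the 16-hour and undisturbed groups, and advance those that narrow it most.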